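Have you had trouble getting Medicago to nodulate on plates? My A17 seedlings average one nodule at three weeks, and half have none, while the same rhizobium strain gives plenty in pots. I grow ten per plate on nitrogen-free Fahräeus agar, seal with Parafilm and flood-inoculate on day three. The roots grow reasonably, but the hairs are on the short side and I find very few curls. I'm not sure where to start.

My best bet is ethylene building up behind the Parafilm. A17 is very sensitive to it, and it suppresses curling and infection. Switch to Micropore tape, drop to five seedlings per plate, and add 0.1 µM AVG, an ethylene synthesis inhibitor, to the cooled agar. You can go up to 1 µM, though higher doses can shorten hairs.

Ethylene doesn't readily explain the short hairs, so check acidity too. Roots can acidify weakly buffered Fahräeus, and Sinorhizobium nodulates poorly below about pH 6. Press a narrow-range pH strip beside the roots on an old plate. If it reads low, add 5 mM MES and adjust to pH 6.5.

Light and waterlogging also hinder infection. Wrap the root zone in foil, grow the roots on filter paper over the agar, and drain off the inoculum, using washed cells at an OD600 of about 0.05.

Next round, shade everything and compare your current setup with Micropore plus AVG, MES alone, and both together, using three plates each. Mark the root tips at inoculation, since the first infections form near there. Look for curls at three to five days and nodules by two weeks.

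If plates still disappoint, growth pouches usually nodulate well and keep the roots visible.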